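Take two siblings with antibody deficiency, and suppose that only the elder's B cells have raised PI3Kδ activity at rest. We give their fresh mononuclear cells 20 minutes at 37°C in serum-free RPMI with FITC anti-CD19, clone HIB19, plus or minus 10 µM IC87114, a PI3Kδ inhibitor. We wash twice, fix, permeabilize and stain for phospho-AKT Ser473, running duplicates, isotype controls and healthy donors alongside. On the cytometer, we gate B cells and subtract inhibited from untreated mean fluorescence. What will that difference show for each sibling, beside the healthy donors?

CD19 is a coreceptor that recruits PI3K, and we are binding it on live cells at 37°C, so the label could itself produce some phospho-AKT. Our subtraction would not remove that signal, because IC87114 would inhibit it too. To mislead us, though, it would have to be large enough to swamp the resting difference, or much stronger in one person's cells. Strong signalling through CD19 generally needs extensive cross-linking or co-engagement of the B-cell receptor, and we are adding a soluble staining antibody with neither a secondary reagent nor anti-IgM. Both siblings and the healthy donors also receive the same antibody for the same time, so the donors show us how much signal labelling and normal tonic activity produce together. We can therefore read the comparison as it stands.

In the elder's B cells, phospho-AKT will be raised without inhibitor and will fall towards the healthy level with it, since 20 minutes allows ample time for dephosphorylation once PIP3 production stops. The subtraction will give a clear positive difference, above that of the donors. The younger sibling's cells, like the donors', have little resting PI3Kδ activity to inhibit, so their treated and untreated histograms will nearly overlap and the difference will be small. We will thus identify the elder as having overactive PI3Kδ, while the younger will fall with the healthy donors despite the antibody deficiency.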